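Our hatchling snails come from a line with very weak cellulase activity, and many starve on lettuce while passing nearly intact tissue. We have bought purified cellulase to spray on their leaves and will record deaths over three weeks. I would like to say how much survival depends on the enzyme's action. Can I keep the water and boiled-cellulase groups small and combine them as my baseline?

Pooling those controls is common, but it assumes boiled enzyme does nothing. For snails that cannot open lettuce cells, even a little exposed protein may prevent some deaths. Keep the groups separate and add albumin at the enzyme's mass. Provisionally place both protein controls halfway between water and active cellulase, and size for those half gaps, which takes roughly four times as many snails per group. Active versus boiled then measures catalysis, while albumin versus water measures the protein benefit. The effect is uncertain in snails, so pilot both controls.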